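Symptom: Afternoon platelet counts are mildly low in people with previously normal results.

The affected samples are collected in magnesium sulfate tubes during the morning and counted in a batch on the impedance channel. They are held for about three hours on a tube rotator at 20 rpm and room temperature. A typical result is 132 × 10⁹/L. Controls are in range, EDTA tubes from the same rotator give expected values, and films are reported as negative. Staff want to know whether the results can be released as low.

Take these tubes off the rotator, and confirm each low result on a new, promptly counted sample before calling it thrombocytopenia.

The likely cause is clumping brought on by continuous movement. Magnesium sulfate is stable at rest, but three hours of turning costs about a quarter of the impedance count. Citrate is no remedy, as it loses around a third. Rerunning by fluorescence will not restore the missing platelets.

The routine checks give false comfort. Controls test the analyzer, EDTA counts hardly move with rotation, and a film can be called negative when its aggregates fall short of a five-platelet threshold.

For results already obtained, proceed as follows.

1. Trace the anticoagulant, holding time, mixing and measurement channel, because the allowance depends on all four.
2. Divide the count by one minus the expected fractional loss. Here, 132 / 0.75 suggests about 175 × 10⁹/L, which is probably normal. For the same tube read by fluorescence, divide by about 0.67. Only citrate tubes need multiplying by 1.1 first.
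3. Issue the measured number with a handling comment. Describe the estimate as a rough guide, since one person's loss may be far from typical.

To prevent a recurrence, change the collection routine.

1. Draw into EDTA unless the person's platelets clump in it.
2. When an alternative is needed and batching is unavoidable, stand magnesium sulfate tubes in a rack. Invert them at the draw and immediately before the run, and at no other time.
3. Verify the holding time locally, as these allowances are not established across analyzers, speeds or temperatures, or in people with EDTA-dependent clumping. Run matched moving and stationary tubes in duplicate at 0, 15, 60, 120 and 180 minutes. Compute 100 × (later − baseline) / baseline for each. Approve only tested times at which the typical change has a confidence interval inside your allowable bias, for example ±4.5%.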